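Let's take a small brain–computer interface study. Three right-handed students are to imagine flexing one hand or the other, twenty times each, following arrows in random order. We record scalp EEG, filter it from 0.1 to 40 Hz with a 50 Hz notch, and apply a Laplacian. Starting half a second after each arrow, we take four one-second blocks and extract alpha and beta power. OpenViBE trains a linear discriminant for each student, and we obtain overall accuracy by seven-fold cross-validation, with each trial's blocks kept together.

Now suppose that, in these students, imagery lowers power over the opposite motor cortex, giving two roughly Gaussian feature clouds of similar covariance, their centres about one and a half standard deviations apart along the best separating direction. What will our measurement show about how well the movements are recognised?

The detail to notice is that our 160 blocks per student come from only forty trials. Neighbouring seconds of EEG resemble each other, so if blocks from one trial fell into both training and test sets, the classifier could earn credit for recognising the trial. We have kept each trial's blocks together, which closes that route. Their resemblance makes our estimate less precise, but does not inflate it.

We can therefore work from the two clouds. For Gaussian classes with similar covariance, a linear discriminant is the appropriate rule, and with equally frequent classes its ideal boundary lies midway between the centres. Each centre is then 0.75 standard deviations from the boundary, which puts about 77% of blocks on the correct side. Our classifier must learn that boundary from about thirty-four trials per fold, so we should expect it to lose a few points, more if we give it many features.

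Sampling adds a standard error of roughly three to seven percentage points, depending on how alike the blocks within a trial are. The three students could thus differ by ten points without differing in ability.

We should find accuracies of roughly 70–75%, against a chance level of 50%, with similar performance for the two hands. That is a fair measure of real but moderate recognition in these students, with about one block in four assigned to the wrong hand.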